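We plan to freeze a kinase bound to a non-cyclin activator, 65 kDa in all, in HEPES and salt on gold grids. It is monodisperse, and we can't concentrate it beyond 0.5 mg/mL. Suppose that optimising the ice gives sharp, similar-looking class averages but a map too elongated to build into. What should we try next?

Sharp images that all look alike would mean plenty of signal from too few directions. Thin films can hold particles on one side, probably through contact with the air–water interface, and a reconstruction then blurs along the line of sight.

Your elongation would suggest exactly that, so check the angular distribution before blaming flexibility. Further blotting trials could just use up protein, and detergent often needs higher concentrations than you can reach.

Small CDK–cyclin complexes can suffer this severely, and a lysine-rich peptide can rescue them. Its mechanism is unproven and your complex is untested, but obtain the established 21-residue additive now. Freeze 0.4 mg/mL protein with 200 µM peptide beside an untreated control. Take at least 500 movies into 3D refinement, and collect fully only if coverage broadens and streaking disappears. Otherwise, consider trimming flexible domains before resorting to tilting.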